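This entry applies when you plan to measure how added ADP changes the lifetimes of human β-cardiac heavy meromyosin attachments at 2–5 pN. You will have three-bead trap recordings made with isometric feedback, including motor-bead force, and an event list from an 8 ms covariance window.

Feedback is on, so brief covariance rises can be scored as detachments, even peak to peak. Their cause is unsettled, and this remedy is unproven.

1. Compare force in gaps under 16 ms (two windows) with clear detachments at similar loads, because real release lets force relax.
2. Merge only those where force holds longer and never reaches baseline, since merging rebindings inflates lifetimes.
3. Filter and measure afterward, to keep fragments and avoid loaded baselines.
4. Fit both ways and report the fraction merged. If merging barely matters, keep the original list.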